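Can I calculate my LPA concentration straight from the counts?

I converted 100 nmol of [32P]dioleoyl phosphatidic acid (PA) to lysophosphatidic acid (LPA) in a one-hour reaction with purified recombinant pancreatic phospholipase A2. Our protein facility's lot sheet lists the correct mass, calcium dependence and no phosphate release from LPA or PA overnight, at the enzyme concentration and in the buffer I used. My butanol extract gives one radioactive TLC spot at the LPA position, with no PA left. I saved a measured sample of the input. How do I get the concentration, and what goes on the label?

Divide the LPA counts in your extract by the specific activity of the starting PA. That gives the amount recovered, and the routine calculation is all you need here.

A lone spot can mislead when the enzyme also removes phosphate, as commercial bee venom phospholipase A2 sometimes appears to do. Part of the LPA then becomes nonradioactive monoglyceride, which sits unseen in the extract. Your enzyme is a purified recombinant lot that releases no phosphate from either lipid under your conditions, even over a much longer incubation. You can take the plate at face value.

1. Count the saved input and a measured portion of the extract in the same session, using the same scintillant, and subtract a blank from each. Counting them together makes radioactive decay cancel out.

2. Multiply up by the volumes to obtain counts for the whole input and the whole extract.

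3. Divide the whole input counts by 100 nmol to get counts per nanomole. Removing an acyl chain leaves the phosphate in place, so the LPA shares this value.

4. Divide the whole extract counts by that number. As LPA is the only labelled species in the lane, the answer is nanomoles of LPA. With your 100 nmol input, it is also numerically the percentage yield.

5. Divide nanomoles by the stock volume in millilitres to get the micromolar concentration. If you dry the lipid and resuspend it in buffer, count that final solution, because LPA can stick to tubes.

Do not be surprised if recovery falls somewhat below the input. Extraction and transfers lose material, and this calculation already allows for that.

Label the tube "[32P]LPA plus oleic acid", with the concentration, specific activity and reference date. The reaction released one oleic acid for each PA consumed, so include the usual vehicle and oleic acid controls when you use it.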